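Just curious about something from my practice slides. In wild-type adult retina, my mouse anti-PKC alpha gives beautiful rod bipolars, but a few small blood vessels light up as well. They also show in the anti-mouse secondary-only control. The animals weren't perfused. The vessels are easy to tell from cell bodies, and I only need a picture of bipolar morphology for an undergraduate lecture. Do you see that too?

That's a very common sight with mouse primaries on unperfused mouse retina, and nothing is wrong with your staining. The anti-mouse secondary is binding the animal's own IgG in the blood left inside the vessels. Your secondary-only control confirms that the vessel signal doesn't come from the PKC alpha antibody.

For the lecture, I'd use the slides you have. Pick a stretch with few vessels where the section is cut vertically, so you can follow cells from their dendrites in the outer plexiform layer down to their terminals beside the ganglion cell layer. If you have a confocal, a 40x stack through about 10 µm at 0.5 to 1 µm steps should give a lovely maximum projection. Set the exposure so the bright terminals aren't saturated, and include DAPI if it's there, as it helps students find the layers. Any vessel left in the frame can simply be labeled.

If you ever want a version without vessels, the easiest route is a rabbit anti-PKC alpha with an anti-rabbit secondary cross-adsorbed against mouse. To keep your current antibody, block with unconjugated anti-mouse Fab fragments for an hour before the primary, or perfuse with PBS when you next collect tissue.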